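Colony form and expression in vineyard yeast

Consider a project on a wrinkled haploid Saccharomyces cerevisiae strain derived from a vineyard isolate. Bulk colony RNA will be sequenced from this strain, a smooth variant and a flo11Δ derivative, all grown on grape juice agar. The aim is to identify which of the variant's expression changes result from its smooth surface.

A quick overlap with flo11Δ could assign changes to smoothness that smoothness alone does not produce. In the strain F45 on YPD, flo11Δ and cis3Δ are both smooth, yet flo11Δ alters expression far more. That contrast is established only there, so check for it in the vineyard strain.

Make both deletions and grow them beside the parent on grape juice agar. Run replicated RT-qPCR for FLO11, TEC1, MGA1, FLO10 and the genes of interest. Seek another control if cis3Δ remains wrinkled or loses most of its FLO11 expression; a loss of about a quarter is normal in F45. If both are smooth and agree, either serves for those genes, though both should be sequenced. If both are smooth but disagree, first try the one nearer the parent.

This check reveals whether the choice matters, without explaining why. Should cell packing underlie a difference, cis3Δ could underrepresent internal architecture. Sequence the chosen control with the other strains, and take changes of similar size and direction in all the smooth strains as candidate effects of visible smoothness.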